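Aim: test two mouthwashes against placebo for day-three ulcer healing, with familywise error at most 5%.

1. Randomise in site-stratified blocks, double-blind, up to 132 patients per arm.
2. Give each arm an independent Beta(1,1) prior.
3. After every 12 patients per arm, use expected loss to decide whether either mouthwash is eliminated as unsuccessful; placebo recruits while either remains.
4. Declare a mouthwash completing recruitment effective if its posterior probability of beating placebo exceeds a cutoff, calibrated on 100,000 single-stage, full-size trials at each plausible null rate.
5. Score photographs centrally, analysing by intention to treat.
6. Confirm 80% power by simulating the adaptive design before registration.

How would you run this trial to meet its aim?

The cutoff is calibrated on single-stage trials, yet the real trial has up to eleven looks, so I first need to know whether that calibration carries over. Repeated looks inflate false positives when they offer extra chances to declare success. Here they can only eliminate a mouthwash, and any winner must still reach 132 patients and pass the final cutoff. If I imagine every patient's outcome fixed in advance, each false success in the adaptive trial would also have occurred in the full-size one. Elimination can remove false positives but cannot add them.

That argument needs the final comparison to stay the same when an arm is dropped. Placebo keeps recruiting while either mouthwash remains, so the controls are concurrent and full-sized. The cap prevents unused places from enlarging the surviving arm, and independent priors mean that its posterior borrows nothing from the eliminated one.

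Next I wonder about two comparisons sharing a placebo. Given the aim, I read the calibration as simulating all three arms and counting a false claim for either mouthwash, which captures their correlation. If one mouthwash really works, only the other can produce a false claim, so that case is no worse. Binary outcomes make the error depend on the underlying healing rate, but the plausible rates are covered. With 100,000 trials, the simulation standard error is roughly 0.07 percentage points, which is negligible in practice.

The remaining risk is discarding a useful mouthwash after a poor first dozen patients. That costs power, and step six measures it using the actual adaptive design. Day-three outcomes should also arrive quickly enough to inform the interim decisions.

I would run the trial as planned. I am confident that the elimination rule does not inflate familywise error, and the likeliest consequence of the simpler calibration is a slightly conservative test.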